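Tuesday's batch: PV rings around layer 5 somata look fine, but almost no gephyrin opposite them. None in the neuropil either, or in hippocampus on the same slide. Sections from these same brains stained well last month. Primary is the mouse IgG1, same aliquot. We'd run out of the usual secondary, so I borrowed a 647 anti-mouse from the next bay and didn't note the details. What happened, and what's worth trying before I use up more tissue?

The borrowed secondary is most likely specific for another subclass, such as IgG2a, and doesn't recognise your IgG1. Losing gephyrin everywhere in brains that stained well last month fits that. Read the tube's label first, and confirm that the 647 laser and detector settings match last month's.

You can probably rescue Tuesday's sections, since the primary should still be bound. Float off one coverslip in PBS, wash, and apply a known good anti-mouse IgG1 647 at 1:500 for two hours at room temperature. Anti-mouse IgG (H+L) also works, provided your PV antibody isn't mouse.

If puncta appear, treat the rest likewise, but keep rescued sections out of quantitative comparisons with other batches. If not, restain that section with fresh primary, in case it was omitted or the aliquot has deteriorated.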